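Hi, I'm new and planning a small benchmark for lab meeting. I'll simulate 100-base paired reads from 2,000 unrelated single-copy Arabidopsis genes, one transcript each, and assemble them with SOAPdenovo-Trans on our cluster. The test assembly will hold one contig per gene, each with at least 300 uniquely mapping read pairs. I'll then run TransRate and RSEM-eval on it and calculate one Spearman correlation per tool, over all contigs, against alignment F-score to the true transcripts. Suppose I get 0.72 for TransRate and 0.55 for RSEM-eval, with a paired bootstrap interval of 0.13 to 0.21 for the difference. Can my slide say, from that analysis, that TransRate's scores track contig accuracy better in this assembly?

Comparing rank correlations with a paired bootstrap works when both predictors are judged on the same items, against an external truth, and the items are roughly independent. Transcriptome assemblies often strain those conditions, because isoforms and paralogues share reads and several fragments can represent one transcript. Your unrelated single-copy genes, each with one transcript and one contig, remove those complications. Each contig has an unambiguous reference and is a sensible unit to resample.

Both tools also need enough reads to judge a contig. With at least 300 uniquely mapping pairs each, the comparison should not be driven by nearly unsupported sequences. Nor is it circular, since the contig scores come from the reads and assembly, whereas the F-score comes from alignment to the known transcripts.

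The strongest objection is that the scores have different purposes. TransRate's contig score is a bounded measure of read agreement, while RSEM-eval's contig impact score measures how much a contig helps explain the reads, and tends to grow with their number. Spearman correlation makes the difference in scale irrelevant. Dependence on read count could still lower RSEM-eval's correlation, but that would help explain why its score tracks accuracy less closely without making the observation false. It would matter for a claim about which tool better ranks whole assemblies, which you are not making.

If nearly every contig were perfect, tied F-scores could leave little to rank, but a correlation of 0.72 is hard to reconcile with that extreme, and both tools face the same ties. The difference is 0.17, and its interval sits well clear of zero. Other assemblers or real reads might behave differently, but your wording already confines the conclusion to this assembly.

Yes, you can say with confidence that TransRate's contig scores track alignment F-score better than RSEM-eval's in this simulated assembly. Correlations of 0.72 versus 0.55, with an interval of 0.13 to 0.21 for the difference, support the slide as planned.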